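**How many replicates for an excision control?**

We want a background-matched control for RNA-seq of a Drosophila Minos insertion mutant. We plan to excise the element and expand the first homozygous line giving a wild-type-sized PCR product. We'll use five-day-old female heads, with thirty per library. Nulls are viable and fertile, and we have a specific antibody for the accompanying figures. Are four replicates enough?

**Best answer**

Before counting libraries, notice that one measurement decides what is normal. A rule tuned to obvious defects files unusual ones with the healthy cases. In human genome sequencing, a read-depth filter can likewise reject a real deletion, so that a patient with two damaged gene copies looks like a carrier.

Your filter is band size. If it passes a damaged line, every replicate compares mutant with mutant, and real expression differences fade.

A Minos excision can be complete, with exons intact, and still leave no detectable protein. This rests on one allele, possibly caused by a small intronic deletion, so nobody knows the odds. Check your antibody on a null, then stain homozygotes from every excision line beside wild-type and null flies. Test weakly staining lines by complementation over a deficiency and sequence their whole locus, introns included. Expand a line with normal protein and phenotype. Four independently reared replicates are then a reasonable start.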